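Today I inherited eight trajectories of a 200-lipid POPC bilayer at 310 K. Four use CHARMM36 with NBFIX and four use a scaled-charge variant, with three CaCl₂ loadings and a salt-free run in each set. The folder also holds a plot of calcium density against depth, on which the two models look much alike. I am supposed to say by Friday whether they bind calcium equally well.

That plot only tells me where the ions sit. Water penetrates the headgroups, so calcium at the phosphate depth might be coordinating a lipid or might be fully hydrated. NBFIX suppresses precisely that coordination, and could bind far fewer ions with little change in the curve. My main measurement has to be direct contact.

1. I'll select the phosphate and ester carbonyl oxygens of every lipid. If we add PS later, I'll include its carboxylates and drop any expectation that NBFIX binds less.

2. I'll find the first minimum of the calcium–oxygen radial distribution function in each model, expecting about 0.325 nm, and make sure that nudging this cutoff hardly changes the count.

3. In every frame, I'll count ions whose nearest selected oxygen is within the cutoff, using periodic distances. An ion bridging three lipids counts once.

4. I'll average over frames and divide by all 200 lipids.

5. I'll calculate bulk concentration as 55.5 M times the calcium-to-water ratio in the slab farthest from the bilayer. Equal loadings won't give equal concentrations if one membrane takes up more.

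6. I'll plot bound ions per lipid against that concentration, one point per run, alongside an experimental isotherm.

I expect charge scaling to fall a little below experiment and NBFIX well below. For an independent check, I'll compute the headgroup α and β C–H order parameters, S = ⟨3cos²θ − 1⟩/2, with θ measured between the bond and the membrane normal. Their shifts from the salt-free runs track bound charge, so a weaker response than NMR at the same bulk concentration would support real underbinding.

I also need to see ions repeatedly attach and leave, because stuck ions give a steady count too. Friday's main figure will be the binding curve, with the density plot as support.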